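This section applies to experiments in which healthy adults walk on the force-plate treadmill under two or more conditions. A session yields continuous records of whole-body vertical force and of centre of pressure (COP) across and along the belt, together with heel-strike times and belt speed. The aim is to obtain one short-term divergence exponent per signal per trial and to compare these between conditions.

1. Give each curve its own fitting interval. Expect rapid growth for about 0.5–0.75 stride in vertical force, 1.5–2 strides in mediolateral COP and longer in anteroposterior COP. Waveform period does not predict this, and a shared interval mixes plateaus with unfinished rises.
2. Use 150 unfiltered strides, spline-resampled to 200 points per stride, so that trials contribute equal data.
3. Embed each signal at its first mutual information minimum, because delays differ widely. Confirm the dimension, typically five, with false nearest neighbours.
4. Plot y, the mean natural log distance between nearest neighbours from different cycles, until it levels. The timings above are only visual estimates, so verify them.
5. Calculate R = max(y) − y(0). Take the slope between the first crossings of y(0) + 0.1R and y(0) + 0.9R. Working from y(0) cancels the offset introduced by units.
6. Inspect the fits and vary the thresholds and curve length, since fluctuations make endpoints influential. Do not use this rule when a prolonged, shallow rise dominates R.
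7. Test speed as a covariate, because it can conceal condition effects.
8. Add step or stride fits when comparing with published values, because different intervals give different exponents.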